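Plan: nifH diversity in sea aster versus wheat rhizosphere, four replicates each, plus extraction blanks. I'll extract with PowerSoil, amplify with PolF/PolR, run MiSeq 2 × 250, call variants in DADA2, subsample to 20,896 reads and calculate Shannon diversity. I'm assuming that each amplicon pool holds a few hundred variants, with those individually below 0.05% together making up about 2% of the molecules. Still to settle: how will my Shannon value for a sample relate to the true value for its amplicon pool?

My Shannon value responds to the read proportions of the variants DADA2 retains, so I first wonder whether shallow sampling hides enough to matter. At 20,896 reads, a variant at 0.05% gets about ten reads, so nearly everything above that should appear. Ordinary sampling bias for a few hundred variants is only roughly 0.01 natural-log units. DADA2 will also discard singletons and absorb some rare variants into close neighbours, but that tail holds just 2% of the molecules. Losing all of it would cost roughly 0.1, against a likely Shannon value of around 4 to 5, and I should retain much of it.

Could something supply false diversity? If the pool held only one variant, sequencing errors would mimic others, but denoising should collapse nearly all of them. The roughly 360 bp amplicon leaves ample overlap for merging. With no nifH present, I could still get contaminant or off-target reads, which blanks and translated sequence checks would help expose. Those products, like primer bias, mainly affect how well the pool represents the soil.

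I expect my value to closely match the pool's true Shannon diversity, falling slightly low by a few hundredths to about 0.1. The depth is adequate, although richness will be undercounted more noticeably.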